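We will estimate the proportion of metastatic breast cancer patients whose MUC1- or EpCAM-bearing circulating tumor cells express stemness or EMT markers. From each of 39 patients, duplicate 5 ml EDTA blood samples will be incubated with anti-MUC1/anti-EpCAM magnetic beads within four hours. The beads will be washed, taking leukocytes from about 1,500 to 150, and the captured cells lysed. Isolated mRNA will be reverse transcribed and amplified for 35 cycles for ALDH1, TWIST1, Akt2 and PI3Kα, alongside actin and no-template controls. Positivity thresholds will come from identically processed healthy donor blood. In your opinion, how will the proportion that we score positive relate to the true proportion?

The proportion you score positive should be a reasonable estimate of the true proportion, for tumor cells numerous enough to detect in 5 ml of blood.

These transcripts are not exclusive to tumor cells, so the result depends on what else stays on the beads. Normal hematopoietic stem cells come to mind because they are rich in ALDH1. However, stem and progenitor cells make up roughly 0.05% of blood leukocytes. Among 150 residual leukocytes, that is about 0.1 cell per sample, so most tubes will contain none. They would need to be enriched dozens of times over to supply even a few cells per tube, and any general tendency to bind the beads would also appear in the donor blood that sets your thresholds. A large rise confined to patients would require something like recent G-CSF mobilization, which nothing here suggests.

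The ordinary leukocytes will contribute some signal after 35 cycles, particularly for Akt2 and PI3Kα. Washing cuts this background tenfold, and the identically processed donor samples measure what remains. A signal above threshold, with actin present and clean no-template controls, can therefore reasonably be attributed to captured tumor cells.

Run the study as planned and report the fraction with its confidence interval. With 39 patients, the 95% interval will be roughly 15 percentage points either way for a result near half, far wider than any likely contribution from stray stem cells.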